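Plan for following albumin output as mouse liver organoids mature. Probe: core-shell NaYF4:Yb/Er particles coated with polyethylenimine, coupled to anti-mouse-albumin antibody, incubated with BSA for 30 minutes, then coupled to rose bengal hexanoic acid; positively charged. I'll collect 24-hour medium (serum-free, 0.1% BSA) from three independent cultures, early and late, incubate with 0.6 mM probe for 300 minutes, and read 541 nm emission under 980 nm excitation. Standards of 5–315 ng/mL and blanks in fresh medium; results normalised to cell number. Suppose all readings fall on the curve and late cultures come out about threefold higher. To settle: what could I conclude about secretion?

The obvious reading is that late organoids release about three times as much albumin per cell over 24 hours as early ones.

Could other proteins produce that difference? A positively charged particle will attract BSA, and at 0.1% the medium contains 1 mg/mL, roughly 3,000 times the top standard. If BSA switched the probe on or blocked the antibody, it could raise the background or flatten the response. However, the probe has already been exposed to BSA, and the same concentration is present in blanks, standards and both sets of samples. Any such effect is built into the calibration, and severe interference would have prevented a usable curve over 5–315 ng/mL. Serum-free medium supplies essentially no immunoglobulin G, and liver organoids do not make it. Their other secreted proteins will be a tiny addition to the BSA already competing for nonspecific sites, so they are very unlikely to create a threefold difference.

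The straightforward reading holds. With all samples on a curve made in matching medium, equal collection periods and correction for cell number, I can conclude that albumin secretion per cell rose about threefold, consistent with hepatocyte maturation. I will convert emission to concentration, multiply by medium volume, and report nanograms per million cells per 24 hours, with the fold change and its spread across the three independent cultures.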